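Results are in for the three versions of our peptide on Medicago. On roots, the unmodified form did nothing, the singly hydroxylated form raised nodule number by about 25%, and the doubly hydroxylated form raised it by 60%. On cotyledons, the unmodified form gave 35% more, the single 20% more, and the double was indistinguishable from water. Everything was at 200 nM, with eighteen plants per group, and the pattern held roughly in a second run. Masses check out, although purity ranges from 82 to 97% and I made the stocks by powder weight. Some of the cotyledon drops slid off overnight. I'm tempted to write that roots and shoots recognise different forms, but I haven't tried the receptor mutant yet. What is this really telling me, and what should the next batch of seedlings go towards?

You may be overdosing the cotyledons with your most potent form. Shoot-acting peptides can need far less when applied directly, probably because they bypass the root endodermis. On Medicago shoots, SymCEP7 promotes nodulation up to about 10 nM, does nothing around 100 nM and inhibits at 1 µM. If yours behaves similarly, the weakest form could look best at 200 nM.

Uptake, stability or transport could also differ. Purity alone can't explain the reversal, whereas lost drops could distort it.

I'd spend the next batch on cotyledon dose curves:

- Match stocks by measured peptide content, ideally by amino acid analysis, since powder includes salts and water.
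- Use 2 µl drops with 0.01% Tween 20, including controls, keep plates flat until dry, and exclude runoff plants. Start by inoculation.
- Test all three forms in tenfold steps from 1 pM to 1 µM, comparing each dose with vehicle. Repeat 200 nM by both routes if seedlings allow.

If the double form peaks at the lowest dose, potency could explain both rankings. Try the mutant next. Losing both responses would suggest a shared receptor, while retaining one would implicate another.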